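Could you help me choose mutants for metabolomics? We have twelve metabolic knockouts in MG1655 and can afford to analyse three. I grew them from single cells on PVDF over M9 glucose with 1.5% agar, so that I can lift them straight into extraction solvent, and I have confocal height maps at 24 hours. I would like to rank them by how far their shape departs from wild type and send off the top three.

Most people would average each map around its centre and rank the distances from the wild-type curve. That could spend your budget on accidents. MG1655 has flagella and can move on PVDF despite the hard agar beneath, giving uneven, variable colonies. A chance bulge may then outrank a real change in curvature. Treat your current maps as provisional.

1. Make a ΔfliC parent carrying a constitutive chromosomal fluorescent marker. Losing flagellin is what makes the shapes repeatable. Leave adhesins such as *flu* and *fimA*, and the matrix genes, alone.
2. Prepare this parent and the wild type for a pilot. Give them five hours in LB, then a roughly 1:5,000 dilution into M9 plus 0.5% glucose. Shake at 37°C for 16–22 hours, back-diluting so that OD600 never reaches 0.6.
3. Collect cells on sterile 0.45 µm PVDF discs, verifying by microscopy that founders lie singly and far apart. Put the discs straight onto your usual agar, face up, using 8 mL per 35 mm dish, and grow at 37°C.
4. At 24 hours, look for round ΔfliC outlines, matching profiles along different radii, and agreement between independent cultures. The gain in precision has not been quantified, so this tells you what you can resolve.
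5. Rebuild the twelve knockouts in that parent and grow them the same way, with the parent as the reference. Keep ages tightly matched, because growth turns from exponential to linear at around 24–32 hours.
6. Extract the outer surface of each colony. Fluorescent volume misses the oxygen-starved interior.
7. Now average radially and compare local slopes, height and diameter. Pick the three mutants that differ most relative to replicate scatter, and extract them alongside the parent at the same age.

This ranking will not cover effects that act through flagella, including their role in the matrix.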